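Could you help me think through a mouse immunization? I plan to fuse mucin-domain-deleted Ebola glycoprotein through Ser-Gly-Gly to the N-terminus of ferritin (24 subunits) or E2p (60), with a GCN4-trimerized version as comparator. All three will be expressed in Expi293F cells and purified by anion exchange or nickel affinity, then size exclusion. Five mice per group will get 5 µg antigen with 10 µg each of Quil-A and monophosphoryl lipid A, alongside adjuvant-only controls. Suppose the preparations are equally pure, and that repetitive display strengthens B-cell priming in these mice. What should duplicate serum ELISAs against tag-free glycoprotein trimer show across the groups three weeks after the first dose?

Let's imagine that the preparations look clean and the adjuvant-only sera are blank, yet we draw the wrong conclusion. What could those checks have missed? One candidate is folding, since a particle can elute properly from size exclusion while carrying distorted glycoprotein. We would then mistake antigen damage for an effect of valency.

How likely is that? Both scaffolds have threefold axes suited to presenting trimers, the linker provides some flexibility, and secretion from mammalian cells filters out much badly folded protein. Our readout is also total polyclonal binding, which tolerates some local distortion. To erase a severalfold priming advantage, we would probably need to lose a large share of the epitopes, and nothing here suggests that. Comparing binding of a conformational antibody such as KZ52 across the preparations would be a cheap check.

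Next, we might worry that 5 µg of fusion delivers unequal amounts of glycoprotein. The scaffolds take up more mass than GCN4, so the particle groups receive roughly a fifth to a third less. That is modest and works against the particles. We will also raise antibodies to the scaffolds and tags, but a coating trimer free of those sequences won't detect them.

So at three weeks we should see higher glycoprotein-specific IgG titres with both ferritin and E2p than with the GCN4 trimer, plausibly by severalfold as a rough estimate. The trimer group should be lower, perhaps with some weak responders, and adjuvant-only mice should sit at background. We shouldn't expect E2p necessarily to beat ferritin, because twenty trimers versus eight need not give a proportional gain, and the scaffolds also differ in spacing and T-cell help. Titres from full dilution series should reveal the particle advantage, although they won't establish neutralization.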